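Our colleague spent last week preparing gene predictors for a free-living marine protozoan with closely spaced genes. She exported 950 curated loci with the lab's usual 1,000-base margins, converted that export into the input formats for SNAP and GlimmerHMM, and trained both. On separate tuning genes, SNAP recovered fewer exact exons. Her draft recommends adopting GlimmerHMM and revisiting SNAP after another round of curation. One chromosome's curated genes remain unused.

The recommendation is premature, because identical inputs can handicap one program. SNAP may lose several points of exon accuracy, up to roughly ten, from long margins that leave GlimmerHMM unharmed. That can rival the gain from several times as many training genes. Further curation could also disappoint, since the penalty can grow with the training set.

She should first export those same loci with margins of 250, 500 and 1,000 bases, verifying coordinates and gene counts, and train both programs on each version. After predicting along the tuning chromosomes, she should score within curated start-to-stop spans. Exons with both boundaries right, taken as a share of reference exons and of predicted exons, give sensitivity and specificity. Each program should then compete at its own best length.

Support for this effect is limited, and GlimmerHMM may still win. She can check by repeating the comparison on resampled training genes, treating gaps of a point or two cautiously. The unused chromosome should be scored once, after those choices are fixed.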